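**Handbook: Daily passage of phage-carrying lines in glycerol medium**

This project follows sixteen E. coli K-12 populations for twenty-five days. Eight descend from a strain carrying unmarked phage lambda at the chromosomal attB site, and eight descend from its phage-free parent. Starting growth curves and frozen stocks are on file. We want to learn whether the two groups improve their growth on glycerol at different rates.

Use ordinary serial dilution. Daily additions of uninfected ancestor are useful for unselected, non-integrating phages such as M13, which can disappear during passage, probably because some daughter cells receive no phage genome. Our lambda sits in the chromosome and is copied and inherited with it, so that route of loss is absent.

1. Transfer 2 µl of each mixed culture into 198 µl of fresh medium at the same time daily. This gives every line the same 1:100 dilution.
2. Add no ancestral cells. They would introduce gene flow without being needed to maintain the prophage.
3. Keep the two groups on separate plates, include blank wells and change tips between cultures. Lysogens release some phage, which could infect the controls.
4. Freeze samples every five passages so that any line can be revisited.
5. Confirm prophage status by PCR in both groups at the end, since growth does not reveal what a line carries.
6. Measure evolved lines alongside their own revived ancestors, then compare the gains between groups. This accounts for different starting rates.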